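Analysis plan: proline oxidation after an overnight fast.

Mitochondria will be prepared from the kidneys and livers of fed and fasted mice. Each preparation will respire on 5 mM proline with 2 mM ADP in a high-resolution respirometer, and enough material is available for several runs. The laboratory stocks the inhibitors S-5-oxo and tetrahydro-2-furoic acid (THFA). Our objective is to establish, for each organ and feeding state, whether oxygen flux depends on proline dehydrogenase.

The primary outcome will be fractional inhibition by THFA, calculated as 1 − (treated rate ÷ vehicle rate), at 2, 5 and 10 mM with proline fixed. Inhibition that grows with dose will count as evidence of dependence.

S-5-oxo will be secondary. Whereas THFA acts in both organs, 10 mM S-5-oxo reduces liver flux and leaves kidney flux virtually intact, which would wrongly classify kidney as enzyme independent. No preparation will be scored negative for resisting S-5-oxo. Because support for this pattern is limited, we will verify both compounds in each organ and feeding state.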